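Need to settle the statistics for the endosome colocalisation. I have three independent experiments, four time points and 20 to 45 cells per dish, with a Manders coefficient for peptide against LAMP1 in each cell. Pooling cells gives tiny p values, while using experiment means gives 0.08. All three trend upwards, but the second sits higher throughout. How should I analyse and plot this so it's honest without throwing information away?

Analyse the dish means with experiment as a block, which removes the second experiment's consistent offset. Pooling cells treats them as independent replicates, so those tiny p values aren't valid.

Fit the twelve means with time and experiment as factors, equivalent to repeated measures ANOVA. If your 0.08 came from an unpaired analysis, this may sharpen it considerably. If you predicted a progressive increase beforehand, a linear trend is the more focused test, but label it exploratory if you chose it after looking.

To retain individual cells, use a mixed model with time and experiment as fixed effects and a random intercept for dish, with Kenward-Roger degrees of freedom. Expect much the same answer, because replication is limited by dishes and experiments.

Show it as a SuperPlot, with faint cell points coloured by experiment and large dish means joined across time within each experiment. Leave the values unnormalised so readers see both the offset and the shared rise. Report the change with its 95% confidence interval and each experiment's slope, stating n = 3 experiments and 20 to 45 cells per dish.

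If 0.08 already accounts for pairing, report a consistent but imprecisely estimated increase. Should the claim be central, a fixed number of further experiments will help far more than extra cells.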